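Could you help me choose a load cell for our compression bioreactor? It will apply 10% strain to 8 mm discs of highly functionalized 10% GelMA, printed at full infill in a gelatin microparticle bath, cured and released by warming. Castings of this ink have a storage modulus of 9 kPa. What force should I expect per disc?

Correct the modulus first, because these prints can be over ten times softer than castings. Trapped bath particles probably melt out and leave pores, even at full infill.

Dividing 9 kPa by 15–20 gives 450–600 Pa. Assuming an incompressible elastic disc, force is roughly 3G′ × strain × area. With an area of 50 mm², expect about 8 mN or less, whereas the cast value predicts 135 mN.

This factor has narrow support and gives only an order of magnitude, so measure released discs from three print batches before buying the sensor.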